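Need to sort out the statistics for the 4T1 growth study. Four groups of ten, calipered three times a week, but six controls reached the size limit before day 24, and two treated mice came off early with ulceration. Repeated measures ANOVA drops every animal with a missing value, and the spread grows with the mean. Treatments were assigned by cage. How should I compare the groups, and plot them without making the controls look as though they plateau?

Use a linear mixed model on log tumor volume. The log handles the growing spread, and the model keeps every measurement up to each animal's removal. Include treatment, day and their interaction, with random intercepts and slopes for both cage and mouse. In R, with lmerTest, that is lmer(log(volume) ~ group * day + (day | cage) + (day | mouse)), using unique IDs. Compare growth rates against control with emtrends, using Kenward-Roger degrees of freedom and Dunnett adjustment, and report doubling times with confidence intervals. Start once tumors are measurable to avoid zeros, and add a quadratic or spline for day if the residuals curve.

Cage is your experimental unit, so with five mice per cage you have only two replicates per group and limited power. If the fit is singular, simplify the random effects and check the result by comparing mean slopes per cage. With one cage per group, treatment and cage cannot be separated, and the comparison is descriptive. Next time, randomize within cages or use more, smaller cages.

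Removal at the size limit is handled reasonably because it depends on recorded volumes, so keep the measurement that triggered it. Ulceration may reflect something the calipers missed. Keep those two mice in, report them, and check whether assuming faster or slower subsequent growth changes the conclusion. As a secondary analysis, show time to humane endpoint with Kaplan-Meier curves, counting ulceration as an event and then censoring it as a sensitivity check. An ordinary log-rank test would ignore the cages.

Plot individual mice on a log axis, one panel per group, ending each line at removal with different symbols for size and ulceration. Overlay the fitted curve and confidence band, and list the numbers remaining underneath. The false plateau comes from averaging the smaller survivors or carrying last values forward, so if you show raw means, stop each at that group's first removal.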